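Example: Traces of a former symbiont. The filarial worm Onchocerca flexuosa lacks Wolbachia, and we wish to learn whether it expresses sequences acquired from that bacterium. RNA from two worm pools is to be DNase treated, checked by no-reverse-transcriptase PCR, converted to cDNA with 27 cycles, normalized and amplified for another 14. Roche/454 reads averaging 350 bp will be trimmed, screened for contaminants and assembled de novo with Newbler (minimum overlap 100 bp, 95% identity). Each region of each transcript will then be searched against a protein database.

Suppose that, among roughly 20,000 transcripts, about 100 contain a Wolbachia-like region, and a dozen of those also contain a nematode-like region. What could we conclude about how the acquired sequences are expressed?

I first wonder whether the dozen hybrids are assembly errors. Joining unrelated reads would need 100 bases at 95% identity, which is unlikely outside repeats. Template switching during reverse transcription or 41 amplification cycles is more plausible, but it would have to affect about 12% of these transcripts to explain them all. That seems high, and I can estimate the background from joins between unrelated nematode genes.

Next I ask whether the no-reverse-transcriptase control matches the library. It apparently skips normalization and the full amplification, so it could miss traces of genomic DNA. Still, DNase treatment and a clean control make DNA an unlikely source for most hits, although I would check singly supported ones.

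I would conclude that Wolbachia-derived sequences are transcribed, and that some probably share transcripts with nematode genes. They could lie in untranslated regions or retained introns, so this does not establish fusion proteins, translation or function. The other 88 or so need not have their own promoters, since partial assemblies and protein searches miss noncoding nematode flanks. Normalization also prevents conclusions about abundance. I would inspect reading frames and confirm the junctions by RT-PCR on fresh RNA and against genomic sequence.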